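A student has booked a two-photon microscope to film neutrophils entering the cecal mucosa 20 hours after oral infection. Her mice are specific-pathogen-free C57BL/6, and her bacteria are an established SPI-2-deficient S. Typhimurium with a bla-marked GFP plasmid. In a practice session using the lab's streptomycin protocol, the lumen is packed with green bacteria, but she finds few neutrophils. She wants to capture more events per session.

**Should she simply scan more fields?**

She should first measure fecal lipocalin-2, because there may be little inflammation to film. The microbiota left by streptomycin can allow dense growth of a SPI-2 mutant with hardly any early colitis, even though SPI-1 is intact.

**What should she change if lipocalin-2 is low?**

She should pretreat with ampicillin, which leaves a different community and produces early colitis more reliably. After confirming the reporter's existing resistance, she gavages each mouse once with 20 mg ampicillin sodium salt in 50 µL sterile water. She gives 5 × 10^7 CFU orally 24 hours later. Every compared group gets the same regimen.

**How will she know it worked?**

Lipocalin-2 should rise from a low preinfection value to well above 200 ng/g by one day, with about 10^9 CFU/g feces and colitis on cecal sections. Because evidence across colonies is limited and plasmids can alter virulence, she should pilot this very reporter at her 20-hour imaging time.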